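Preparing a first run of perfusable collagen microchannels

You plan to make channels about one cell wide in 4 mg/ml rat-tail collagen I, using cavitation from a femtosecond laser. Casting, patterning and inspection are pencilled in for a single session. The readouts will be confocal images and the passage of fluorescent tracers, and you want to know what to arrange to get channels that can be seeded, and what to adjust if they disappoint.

Put 24 hours between gelation and laser writing, and keep the gel wet throughout. A single session fails because channels in just-set collagen close as their bubbles collapse. Those written a day later persist.

If bubbles form but leave no lumen, look at how old the gel was when it was patterned. If it was fresh, write new channels in a day-old sample.

If there are no bubbles and the tracks are a micrometre wide or less, raise the dose. With 800 nm light at 1.2–1.4 W and a 40×, 0.8 NA water objective, cavitation starts near 2 × 10⁵ J/cm² at 50 µm depth.

If deep channels are too thin, calibrate each depth separately in aged gel. A fixed dose gives progressively narrower horizontal channels between 50 and 200 µm.

If the collagen lifts off, treat the next device with aminosilane and then glutaraldehyde before filling it.

When all bubbles have dispersed, inspect by confocal reflectance and run roughly 0.5 µm beads through before any cells can block them. Seed the channels that pass beads.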